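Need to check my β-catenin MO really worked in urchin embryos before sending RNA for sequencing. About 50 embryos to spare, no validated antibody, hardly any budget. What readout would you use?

I'd use qPCR on about 35 embryos and grow the other 15 for phenotype, all from the injection batch you're sequencing, with matched control MO siblings.

- For qPCR, collect at mesenchyme blastula and use a low-input column or TRIzol with glycogen. Measure foxA or endo16 for endoderm and alx1 or tbr for the skeletogenic lineage, normalized to ubiquitin. I'd want both lineages down at least fivefold, ideally tenfold. Include a no-RT control.
- For phenotype, wait until controls have gastrulated. A strong knockdown gives hollow balls with expanded long cilia and no gut, mesenchyme or spicules. Look for this in roughly 80 to 90%. Opaque, disintegrating embryos suggest toxicity.

Check both lineages, because a partial or late knockdown can remove the gut while sparing skeletogenic genes. In Paracentrotus lividus, about 20 minutes of translation after fertilization makes enough β-catenin to switch them on. If they're spared and you injected zygotes, repeat with unfertilized eggs. Don't measure β-catenin mRNA itself, since a translation blocker needn't lower it.

If qPCR is out of reach, score all 50 for primary mesenchyme ingression and then gut formation. That's free and shows the MO acted, but after a late block, skeletogenic genes can be on even without ingression. Either way, freeze the sequencing samples in lysis reagent at −80 °C at the intended stage and ship once the check passes.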